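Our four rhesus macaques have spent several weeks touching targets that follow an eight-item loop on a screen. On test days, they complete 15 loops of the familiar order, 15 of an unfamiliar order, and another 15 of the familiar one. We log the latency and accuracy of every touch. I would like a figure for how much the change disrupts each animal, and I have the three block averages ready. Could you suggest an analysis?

Go back to the individual touches. Humans begin adjusting to a new repeating order within two or three loops, and take similarly long to settle back. If monkeys do too, your middle average includes adapted responses and your last includes readjustment. Both would understate the disruption.

1. Fix an early window now, covering 16 touches after any unpredictable opening ones. Use each block's last 16 as its late window.
2. Plot each animal's median correct latency for all 45 loops.
3. For initial cost, subtract the first block's late median from the unfamiliar block's early median. If pauses affect speed, subtract the first block's early median instead.
4. For adaptation, take early minus late in the unfamiliar block, then subtract that same difference in the first block.
5. Describe recovery on its own, keeping the first three return loops out of any baseline.

The timing comes from sparse human gaze evidence, so your curves must show whether it suits macaques. Give the whole-block contrast as well, and favour it if latency stays level throughout the unfamiliar block.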